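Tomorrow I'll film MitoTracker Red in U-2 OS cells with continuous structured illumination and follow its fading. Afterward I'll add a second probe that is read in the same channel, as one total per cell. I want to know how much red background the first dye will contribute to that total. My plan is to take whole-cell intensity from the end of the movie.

Would dye in the endoplasmic reticulum spoil this? MitoTracker Red does show up there during such movies at 0.5 μM, and that would matter if I were judging how much mitochondrial signal survives. But my next readout covers the entire cell. All leftover fluorescence counts as background, wherever it sits and however it arrived, and a mitochondrial mask would miss some of it.

I'll stick with my plan: outline each cell, subtract the cell-free background, and record its summed intensity in the final frame.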